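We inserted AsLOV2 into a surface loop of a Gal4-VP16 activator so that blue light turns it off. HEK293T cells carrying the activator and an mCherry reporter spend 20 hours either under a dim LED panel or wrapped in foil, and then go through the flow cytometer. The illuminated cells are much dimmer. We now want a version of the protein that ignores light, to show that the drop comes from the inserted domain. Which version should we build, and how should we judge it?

The choice follows from how the signal is made.

Measured fluorescence is F = B + kA, where B is autofluorescence, A is the activator's activity averaged over the hours in which reporter accumulates, and k is a constant. Subtracting B, measured in plain cells, and dividing cancels k:

R = (dark − B)/(light − B) = A(dark)/A(light).

A control therefore gives R = 1 only if light leaves its average activity unchanged across the whole exposure.

Light normally creates a flavin adduct at Cys450, and Gln513 relays that change to the Jα helix. C450V prevents the adduct, but the flavin can still be photoreduced, which may feed the same relay. Hours of light would give that route time to matter. This explanation is unproven, but the practical consequence is large: expect that C450V may switch about 20-fold where the parent switches over a hundredfold. C450A blocks the same step, so it cannot be assumed safer. The lit mimic I532E/A536E only partly imitates illumination and can switch about as much. Disrupting the relay itself can abolish the response, which leads to this procedure.

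1. Build Q513L, in full-length phototropin numbering, as the dark-state control.
2. Run it, the parent and the activator lacking AsLOV2 in light and darkness, at the real intensity for the full 20 hours. Include plain cells.
3. Keep the parent's full detection range, especially if you add conventional mutants.
4. Calculate R for each construct.
5. Require both R near one and dark output resembling the parent's, because a dead protein also gives one.
6. If a mutant responds while the insert-free activator does not, suspect residual switching rather than phototoxicity.

The evidence for Q513L is narrow and results differ between labs, so let this cellular comparison decide for your fusion. A DNA-binding assay cannot replace it, since small affinity changes can accompany very large expression changes.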